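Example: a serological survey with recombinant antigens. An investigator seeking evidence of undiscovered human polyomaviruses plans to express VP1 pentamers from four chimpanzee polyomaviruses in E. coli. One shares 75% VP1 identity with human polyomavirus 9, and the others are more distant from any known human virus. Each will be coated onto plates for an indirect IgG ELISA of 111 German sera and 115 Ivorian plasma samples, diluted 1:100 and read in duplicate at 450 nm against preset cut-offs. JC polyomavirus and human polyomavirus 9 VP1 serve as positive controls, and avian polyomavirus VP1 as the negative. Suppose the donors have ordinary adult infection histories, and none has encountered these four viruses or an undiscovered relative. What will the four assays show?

Let's start with what goes into the well. These adults will carry antibodies to several human polyomaviruses, and our anti-IgG conjugate reports anything that sticks. Could those antibodies light up all four antigens? Responses to folded VP1 mostly target its variable surface loops, so they are largely type-specific. BK and JC viruses share nearly 80% of VP1 yet can be distinguished serologically, while somewhat closer pairs cross-react appreciably. That puts our 75% relative of human polyomavirus 9 near the borderline. For the other three to give widespread positives, antibodies to conserved regions would have to be far more prominent than they usually are.

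Now we consider what preparation and coating do. Free pentamers expose surfaces buried in a capsid, and adsorption to plastic can partly unfold them. Traces of E. coli protein also coat the well, and at 1:100 some samples, particularly those with high total IgG, will give noticeable background. But the avian VP1, prepared and coated in the same way, shares these liabilities and much of the conserved framework. It should expose any broad problem, although it cannot reveal cross-reaction specific to one close pair. We would expect these effects to produce a low tail of readings.

So we expect the three distant antigens to be mostly negative in both panels, near the avian control, with a few weak results over the cut-off. The fourth should also be negative in most donors, but may give a minority of positives concentrated among those reacting strongly to human polyomavirus 9. The JC control should be positive in roughly half or more, and human polyomavirus 9 in a smaller share. We can check the fourth antigen's positives by preincubating with soluble human polyomavirus 9 VP1, which should remove that signal. Frequent, strong, independent reactivity to the distant antigens is not what ordinary infection histories would predict.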